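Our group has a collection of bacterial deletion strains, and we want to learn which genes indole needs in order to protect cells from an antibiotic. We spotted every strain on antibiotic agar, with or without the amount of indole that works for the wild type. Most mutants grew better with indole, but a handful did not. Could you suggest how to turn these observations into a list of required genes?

Each of your comparisons samples one point on a curve relating protection to indole concentration. A deletion can flatten that curve, reduce its height, or slide it towards higher or lower doses. At the wild type's dose, a curve that has slid can look exactly like one that has vanished, so your handful may overstate the number of required genes.

Set aside the mutants that were reproducibly protected, because their genes are not strictly required. Take the others forward alongside the wild type.

1. Adjust the antibiotic strain by strain until all are severely and similarly inhibited on indole-free agar.

2. Vary the indole as well, since this is what exposes a shift. Pair antibiotic and antibiotic-free plates at 0, 0.1, 0.25, 0.5 and 1 mM. For persistent negatives, add 0.05 mM, 2 mM where tolerated, and slightly stronger and weaker antibiotic.

3. Incubate each concentration in its own enclosure, because indole also acts through the air. Use a constant endpoint, such as 24 hours, because low doses can be depleted.

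4. Obtain viable counts from serial dilutions. Compute the surviving fraction F as the antibiotic count over its paired control count. Protection is log10 F with indole minus log10 F without it. An empty spot supplies only a detection limit, and any dose that impairs the control needs flagging.

5. Subculture scattered survivors with neither compound, then challenge them again to identify inherited resistance.

6. Classify genes by the entire curve. Remove a gene from the list if protection recurs at any dose. A relocated maximum suggests a changed dose response, and a reduced maximum suggests a partial role. List a gene as required over the range examined only when no tolerated dose protects and complementation brings protection back.

Support for these shifts is qualitative and comes mainly from ampicillin-treated Pseudomonas aeruginosa, so their size and direction need measuring in your collection.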